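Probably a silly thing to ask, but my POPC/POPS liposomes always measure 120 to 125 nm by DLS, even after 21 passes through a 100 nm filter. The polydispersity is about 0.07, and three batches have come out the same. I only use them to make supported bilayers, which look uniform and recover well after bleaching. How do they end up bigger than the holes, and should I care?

That size is normal for a 100 nm filter, and you needn't change anything. Liposomes are soft, so slightly larger ones can elongate, squeeze through the pores and round up afterward. DLS also reports an intensity-weighted size, and because larger vesicles scatter much more light, they pull the average upward.

A polydispersity of 0.07 and three matching batches show that your extrusion is working well, and uniform bilayers that recover after bleaching are the test that matters. Keep 120 to 125 nm as your benchmark for future batches.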